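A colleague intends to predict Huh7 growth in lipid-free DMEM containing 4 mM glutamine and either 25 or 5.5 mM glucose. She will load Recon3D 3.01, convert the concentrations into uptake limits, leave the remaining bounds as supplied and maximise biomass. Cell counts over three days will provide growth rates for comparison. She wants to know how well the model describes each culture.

The step to change is leaving the remaining bounds as supplied. One of them lets a sink deliver triglyceride, so neither simulation would be lipid-free. Closing it leaves no growth at all, since the model cannot build Rtotal, Rtotal2 and Rtotal3 from real acyl-CoAs and therefore cannot make lysophosphatidic acid.

She should close sinks and demands, restrict uptake to the recipe plus oxygen, and supply the missing route. This is a reversible reaction in which one each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA, in assumed equal shares, give four Rtotal-CoA. Reversible links among the three Rtotal forms complete it. She should then verify that each donor is producible, down to the octadecadienoyl isomer, that both media support growth, and that no ATP or carbon appears with all uptake closed.

With limits taken only from concentrations, the repaired model predicts roughly double the growth in high glucose, although Huh7 cells grow about equally well in both media. She should go ahead with the repaired model and treat that predicted difference as a modelling artefact.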